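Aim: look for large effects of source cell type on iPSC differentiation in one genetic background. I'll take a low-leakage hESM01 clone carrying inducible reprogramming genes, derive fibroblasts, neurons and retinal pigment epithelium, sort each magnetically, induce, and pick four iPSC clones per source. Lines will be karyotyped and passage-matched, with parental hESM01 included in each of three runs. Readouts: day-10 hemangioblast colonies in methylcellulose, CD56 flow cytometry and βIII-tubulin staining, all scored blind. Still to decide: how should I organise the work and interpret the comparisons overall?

Consider what a sorted cell goes through. It is dissociated, held, passed over a magnet and replated, then spends weeks being reprogrammed. The handling stress fades long before your assays, but it does select which cells survive. A postmitotic neuron tolerates this poorly and rarely divides again, so a neural progenitor carried through the sort could well found the clone. That limits claims about mature neurons, but preserves the comparison between lineages.

A leftover pluripotent cell would matter more, since it could form a colony without reprogramming and erase source differences. It would have to persist through prolonged differentiation and sorting, then found most of a group's four clones. With low leakage that is unlikely, and uninduced wells of each sorted population will check it.

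Your design suits a search for large effects. Bank all twelve lines at matched passage, confirm that they grow without inducer and have switched off the transgenes, and differentiate them alongside hESM01 in every run. Treat the clone as the unit, giving four per source, with run as a block. Read CD56 together with βIII-tubulin, since CD56 alone is not neuron-specific. A shift shared by one source's clones and exceeding clone-to-clone scatter supports a source effect, while one odd line indicates clonal variation. Overlapping groups argue against a large effect in this background at that passage. Describe the neuronal group as neural-derived.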